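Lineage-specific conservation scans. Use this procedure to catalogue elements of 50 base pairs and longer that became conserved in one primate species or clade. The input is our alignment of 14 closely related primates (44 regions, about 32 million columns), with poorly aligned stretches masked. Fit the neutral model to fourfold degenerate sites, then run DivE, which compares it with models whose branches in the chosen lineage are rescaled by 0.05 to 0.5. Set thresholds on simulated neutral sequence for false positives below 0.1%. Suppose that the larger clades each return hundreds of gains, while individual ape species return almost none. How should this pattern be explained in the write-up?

Before giving this pattern a biological meaning, consider how much evidence each lineage can supply. DivE detects conservation as a shortage of substitutions, so the neutral expectation must be large enough for a shortage to stand out. A human or chimpanzee terminal branch carries roughly 0.006 substitutions per site, or 0.3 in 50 bases. About three quarters of neutral windows will therefore show no change at all, exactly like a perfectly conserved element.

For zero changes to have a probability below 0.1%, you need about seven expected substitutions. That means roughly 1,200 invariant bases on such a branch, or several hundred for orangutan or gibbon, and more under weaker constraint. A clade with a summed branch length of 0.15 reaches that point at about 50 bases. This difference is large enough to produce your whole pattern. Simulated thresholds control false positives, but do nothing to equalise sensitivity.

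The preparatory steps have side effects too. Masking removes divergent sequence along with alignment errors, so what remains can look slower than simulated neutral DNA. Fourfold degenerate sites bring their own composition and CpG-driven rates, and may overstate the background rate. Both could inflate the clade counts, but modest rate errors cannot rival a roughly 25-fold difference in branch length.

I would explain the pattern as a consequence of detection power, and write: "Individual ape branches contain too few substitutions to detect short, newly conserved elements, so the scarcity of calls does not show that few arose." Support this by planting elements of different lengths, scaled by 0.05 to 0.5, in each lineage and reporting recovery under the same masks and thresholds. Give expected false calls beside the clade counts, compare lineages only at lengths where both have good power, and mark short ape-specific elements as not assessable.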